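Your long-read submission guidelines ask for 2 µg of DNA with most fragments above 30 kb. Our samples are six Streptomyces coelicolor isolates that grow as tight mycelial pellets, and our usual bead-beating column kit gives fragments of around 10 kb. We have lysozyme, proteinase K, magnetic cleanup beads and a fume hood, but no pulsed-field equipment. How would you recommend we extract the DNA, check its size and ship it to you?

We recommend enzymatic lysis and salting out, since bead beating is probably shearing your DNA.

1. Harvest young mycelium grown with 0.5% glycine in baffled flasks, and gently homogenise the pellets.
2. Digest in 5 ml SET buffer with 2 mg/ml lysozyme and RNase A (37 °C, one hour).
3. Add proteinase K to 0.5 mg/ml and SDS to 1% (55 °C, two hours).
4. Add NaCl to 1.25 M, extract with chloroform in the hood, and precipitate with 0.6 volumes of isopropanol.
5. Spool, rinse in 70% ethanol and dissolve overnight in 10 mM Tris, pH 8. Never vortex.
6. Run a slow 0.5% gel. Most DNA should migrate alongside uncut lambda (48.5 kb), with little smearing.
7. Quantify by Qubit, bead-clean if A260/230 is below 1.8, and ship overnight on cold packs.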